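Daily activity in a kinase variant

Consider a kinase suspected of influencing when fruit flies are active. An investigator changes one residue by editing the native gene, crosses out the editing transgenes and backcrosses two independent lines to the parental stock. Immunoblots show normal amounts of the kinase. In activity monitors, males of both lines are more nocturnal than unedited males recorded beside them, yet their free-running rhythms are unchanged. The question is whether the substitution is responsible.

The same pattern would call for caution after overexpression with tim-Gal4, where even unrelated proteins can redistribute activity without altering period or rhythm strength. Specificity then requires comparison with proteins such as luciferase under that driver. Here, however, the kinase comes from its own locus in normal amounts, leaving no added expression to control for.

The ordinary comparison therefore applies. Calculate each fly's (D − N)/(D + N), where D and N are mean day and night activity, and test each edited line against the unedited stock. A consistent difference supports attributing the shift to the substitution.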